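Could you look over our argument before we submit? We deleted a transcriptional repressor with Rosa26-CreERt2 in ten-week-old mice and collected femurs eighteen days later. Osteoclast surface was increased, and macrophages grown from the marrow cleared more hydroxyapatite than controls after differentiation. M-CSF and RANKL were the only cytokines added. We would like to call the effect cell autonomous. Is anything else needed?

Yes, you need cells that lose the repressor without ever living in a mutant mouse. During those eighteen days, abnormal hormones or stromal signals may have primed or enriched the precursors. Clean medium does not reset them, so all the extra resorption could originate outside the lineage.

Prepare macrophages from Cre-positive and Cre-negative littermates that have had no tamoxifen. Expose half of each batch to 300 nM 4-hydroxytamoxifen for 72 hours and half to vehicle. Blot for the repressor, then repeat your assay, including a submaximal RANKL dose so that an increase has room to show.

Your estimate is (treated minus vehicle in Cre-positive cells) minus (treated minus vehicle in Cre-negative cells). Set its confidence interval beside your existing effect. A similar increase supports autonomy. A tight interval around zero, despite good deletion, favours another cell type, although a role in earlier progenitors remains possible.

If you submit now, say that knockout marrow yields more resorptive cultures, and that you cannot separate the gene's action in precursors from their previous environment.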